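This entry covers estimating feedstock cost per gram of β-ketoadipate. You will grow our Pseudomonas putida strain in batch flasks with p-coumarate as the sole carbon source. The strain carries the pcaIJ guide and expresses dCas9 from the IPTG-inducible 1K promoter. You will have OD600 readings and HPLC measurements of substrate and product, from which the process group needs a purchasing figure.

The cost depends on yield, and yield depends on when you induce. The customary addition of IPTG at inoculation gives more biomass and less product, which would inflate your estimate.

1. Inoculate replicate flasks containing 40 mM p-coumarate and no IPTG. Include uninduced and non-targeting controls to show what the knockdown contributes.
2. Watch for the start of exponential growth, typically an OD600 rise from 0.10 to 0.12. Expect roughly 14 hours, but trust your readings, since lag varies.
3. At that point, add IPTG to 0.25 mM. This step secures the higher yield, a benefit that is established even though its cause is unsettled.
4. Measure product once p-coumarate is exhausted, so that slower cultures are not penalized for being unfinished.
5. Divide grams of substrate supplied by grams of product, then multiply by the substrate price per gram.
6. Mark the estimate as applying to this strain and batch recipe, because the advantage is not established in fed-batch culture.

Send the process group the figure from flasks induced in early exponential phase.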